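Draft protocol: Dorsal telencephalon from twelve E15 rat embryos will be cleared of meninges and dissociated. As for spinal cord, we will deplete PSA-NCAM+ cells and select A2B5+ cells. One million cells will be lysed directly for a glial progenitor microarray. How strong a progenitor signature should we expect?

Comments: Identity rests entirely on markers validated elsewhere, and a new tissue may hold other lineages that display them. A genetic label for vessel lining, for example, also marks placental trophoblast, probably because both express the gene driving it. Here, any extra lineage would dilute the signature and contribute its own.

Expect a mostly neuronal profile. Around 780,000 of your million cells will be postmitotic neurons, however carefully you select, weakening progenitor transcripts four- to fivefold if RNA content per cell is similar. Use the neurons' poorer adhesion and survival to remove them:

1. Plate on fibronectin/laminin in serum-free DMEM/F12 with N2 and 10 ng/mL bFGF.
2. Grow for about seven days, passaging twice and discarding floating cells.
3. Confirm that a sister culture lacks βIII-tubulin.
4. Lyse, and record the sample as culture-expanded.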